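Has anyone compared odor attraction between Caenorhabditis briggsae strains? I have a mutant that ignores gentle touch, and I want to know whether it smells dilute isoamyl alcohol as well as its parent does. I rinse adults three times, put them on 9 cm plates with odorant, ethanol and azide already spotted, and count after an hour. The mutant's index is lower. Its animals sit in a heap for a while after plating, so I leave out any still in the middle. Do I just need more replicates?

An odor spot starts evaporating and spreading as soon as you pipette it, so worms that set out late meet a different gradient. Washed C. elegans mec-4 mutants clump for about 15 minutes, and your heap suggests a similar delay. Dropping the central worms cannot correct this, because the ones you counted also started late. More replicates would keep the bias.

Give both strains this schedule at 18–22°C:

1. Plate rinsed worms on agar with no odorant or azide, and remove the liquid.
2. Allow 15 minutes, and check that they have separated.
3. Spot 1 µL of odorant opposite 1 µL of ethanol.
4. Five minutes later, add 1 µL of 1 M sodium azide to each spot.
5. After a fixed period of more than 2 hours, count paralyzed worms in equal areas around the spots, and calculate (odor − control) / (odor + control).

These timings come from experience with one C. elegans allele, and the bias is inferred. Time your own mutant's dispersal, and lengthen the wait for both strains if necessary.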